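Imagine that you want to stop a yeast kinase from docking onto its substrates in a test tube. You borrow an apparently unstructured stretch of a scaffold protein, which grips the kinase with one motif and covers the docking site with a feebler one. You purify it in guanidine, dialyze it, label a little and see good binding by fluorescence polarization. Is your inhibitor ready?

You cannot tell yet, because the gripping motif binds even when the docking site stays open. Covering that site may require local structure that guanidine erases and dialysis never brings back. So purify the fragment cold, with no denaturant or heating. Then titrate it, unlabeled, against a fluorescent docking-site probe bound to the kinase, and fit the competition constant. If the motifs cooperate, that number should approach the overall dissociation constant. Our evidence here is limited to one protein pair, so run your guanidine batch alongside and see whether it competes worse.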